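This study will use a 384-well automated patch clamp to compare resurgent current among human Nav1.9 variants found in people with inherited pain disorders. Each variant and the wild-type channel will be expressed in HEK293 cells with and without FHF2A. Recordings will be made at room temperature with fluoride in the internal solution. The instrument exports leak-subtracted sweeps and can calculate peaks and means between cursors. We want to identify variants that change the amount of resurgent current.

The primary endpoint will be the early repolarization peak, with no late baseline subtracted. Nav1.9 resurgence peaks within about 2 ms, whereas an FHF-independent current accumulates over tens of milliseconds and does not decay. A variant that only enlarged the latter could look like a gain under full-sweep peak detection and like a loss under end-of-step subtraction.

1. Wells will be held at −120 mV, pulsed to +30 mV for 20 ms, and repolarized for 100 ms to levels between +10 and −100 mV, spaced 5 mV apart. Activation and availability curves will also be collected.
2. Normalized sweeps with and without FHF2A will be superimposed for each variant to identify the FHF-dependent hump. Wild-type wells with 1 mM intracellular A-type FHF N-terminal peptide will serve as positive controls.
3. Cursors will be locked before variants are compared. They will exclude most of the control tail and stop short of the slow rise. The provisional start is 4 ms, which forfeits roughly 20% of the peak at −70 mV, and it will move earlier if controls allow. Timing will be verified for this instrument and each variant.
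4. The endpoint will equal 100 × (largest leak-subtracted inward current between the cursors)/(peak transient current near −30 mV in that well).
5. Additional 1 s repolarizations will test whether the early component decays and the late one persists.
6. Final current will be a separate secondary endpoint. Its voltage dependence will be compared with a scaled curve of activation(V) × availability(V) × (V − Erev), with Erev the reversal potential. Curves will come from the same variant and FHF condition, because A-type FHFs can move availability by around +10 mV. We will call this component probable window current, since voltage dependence is only indirect evidence.

A variant will be classified as altering resurgence only if its primary endpoint differs from wild type.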